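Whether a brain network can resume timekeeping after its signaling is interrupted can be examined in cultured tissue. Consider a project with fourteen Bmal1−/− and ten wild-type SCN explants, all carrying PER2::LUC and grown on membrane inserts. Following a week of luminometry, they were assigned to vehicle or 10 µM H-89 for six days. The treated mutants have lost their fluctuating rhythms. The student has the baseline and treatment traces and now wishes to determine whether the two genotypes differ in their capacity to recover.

The significant detail is that tissue without Bmal1 has spent days in a cAMP pathway inhibitor. After H-89 or MDL-12,330A, such explants seldom restart on the first medium change and usually do so on the second. Wild-type explants recover immediately. An experiment ending after one change would therefore suggest that the mutants cannot recover, when most still can. The reversibility of H-89 offers no protection against this error.

The procedure accordingly has two rounds.

1. From the baseline, measure the peak-to-peak intervals of every explant and note its longest cycles.
2. Carry each insert over to a new dish of 1.2 mL warm, drug-free medium supplemented with 0.1 mM luciferin. Reserve a few treated mutants to enter fresh H-89 instead, both now and at the next transfer, as a test of handling alone.
3. Seal the dishes and monitor them at 36 °C for three to seven days, spanning several of those longest cycles.
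4. Perform the second transfer into fresh medium, however unpromising the traces appear. Include the wild-type and vehicle groups. Additional rinsing during the first transfer has not been shown to replace this step.
5. Continue monitoring for no less than a week.
6. Detrend the records and require successive peaks, comparing their intervals with pretreatment values. An isolated peak or a rise in brightness is insufficient. Mutant intervals center on roughly 18 hours and scatter widely, so a strict 24-hour criterion would reject real recoveries.
7. Give the recovered fraction for each genotype after each round. Viability tests and claims of persistent suppression come only afterward.

It is unresolved whether the second change removes remaining drug or supplies a stimulus that the network needs. Support for the practice is qualitative and covers only one dose of each inhibitor, and the durations above are suggestions. Scoring the two rounds separately shows whether the pattern holds in one's own cultures.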